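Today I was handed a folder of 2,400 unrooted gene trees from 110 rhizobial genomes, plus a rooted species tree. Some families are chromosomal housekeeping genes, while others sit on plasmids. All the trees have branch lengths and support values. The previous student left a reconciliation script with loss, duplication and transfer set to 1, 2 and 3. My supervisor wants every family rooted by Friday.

I should change the transfer cost to 5 and let the script root only families with little transfer, leaving the rest to minimal ancestor deviation (MAD). The plasmids tempt me to make transfers cheaper, but that worsens rooting even when genes move constantly. For really mobile families, reconciliation gives roots near the tips even after tuning.

To sort them I need provisional roots, so MAD goes first. For each candidate root, I take every leaf pair i, j with ancestor a, compute 2d(a,i)/d(i,j) − 1 from path lengths, and keep the candidate with the smallest root mean square. Then I reconcile and count.

My cutoff for using the script will be around 0.05 transfers per leaf. I will stretch it to 0.1 only for nearly certain topologies, since tree error hurts reconciliation much more than MAD.

I won't discard a MAD root because it costs slightly more. I do need to look for rate shifts in the plasmid genes, because MAD depends on a rough clock.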